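A biotechnologist would reasonably assume that E. coli K-12, which makes no O-antigen surface sugar, is a blank slate for attaching foreign sugars to proteins. Yet its remaining O-antigen genes can leave most of the protein bare, possibly by competing for precursors. A familiar host can thus make a good introduced system look poor.

Exercise.

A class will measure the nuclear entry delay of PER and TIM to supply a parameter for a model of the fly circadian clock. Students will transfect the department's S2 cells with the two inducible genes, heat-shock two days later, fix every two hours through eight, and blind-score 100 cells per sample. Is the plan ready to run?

Solution. The plan specifies what goes into the cells but takes their own contribution on trust. Wherever that happens, the measured rate may describe the stock.

The departmental cells correspond to K-12, and PER and TIM stranded in the cytoplasm to the bare protein. The model could inherit an inflated delay. The remedies differ, however: the bacterium needs genes removed, while these cells may need one added.

TIM requires importin α1 to take PER into the nucleus, and some S2 sublines seem to make too little, giving slow, partial entry. Its supply doesn't appear to limit period in flies.

The plan therefore needs a second arm. Give half the wells constitutively expressed, full-length importin α1 and the rest empty vector. Add samples at zero, one and three hours, count nuclear and uniform staining separately, and compare onset and plateau. If importin shortens the delay, report it as partly due to import capacity. A real timing step may remain, but check the value in pacemaker neurons before putting it in the model.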